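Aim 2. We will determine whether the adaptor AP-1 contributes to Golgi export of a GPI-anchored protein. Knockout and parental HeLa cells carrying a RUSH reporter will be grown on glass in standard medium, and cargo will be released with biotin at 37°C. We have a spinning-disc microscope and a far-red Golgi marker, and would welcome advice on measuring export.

Review: This aim disables one mechanism and judges it by an outcome that other mechanisms might also deliver. Wherever a substitute takes over, output holds up and the missing part seems unimportant. Bacteria engineered to insert phosphoserine offer a warning: in hosts lacking a termination factor, failed insertion adds an ordinary amino acid, so a handsome yield can be mostly the wrong protein.

Your equivalent of yield is an emptying Golgi. Without AP-1, cargo still escapes in microtubule-dependent, apparently unsorted tubules, so fluorescence can decay normally and you would wrongly dismiss the adaptor.

Please image both lines with and without 10 µM nocodazole, applied four hours before release and maintained. Confirm that stacks scatter and parental cells still export. Record for two hours, fit the decline from its peak, and compare the knockout-to-parental ratio of time constants between conditions. A larger ratio in nocodazole points to the bypass. In untreated cells, also release VSVG, which normally travels separately, and look for tubules carrying both cargoes.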